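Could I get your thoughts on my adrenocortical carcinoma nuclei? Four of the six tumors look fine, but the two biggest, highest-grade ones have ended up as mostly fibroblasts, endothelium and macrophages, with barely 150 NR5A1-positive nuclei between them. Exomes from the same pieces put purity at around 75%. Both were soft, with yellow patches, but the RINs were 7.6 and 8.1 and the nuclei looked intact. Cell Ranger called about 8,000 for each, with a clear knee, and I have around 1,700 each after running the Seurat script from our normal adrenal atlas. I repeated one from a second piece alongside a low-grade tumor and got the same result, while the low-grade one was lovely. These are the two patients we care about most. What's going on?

My best bet is that the atlas script is discarding your tumor nuclei, most likely at its mitochondrial cutoff. The script removes nearly 80% of the called barcodes, and cutoffs tuned to normal adrenal would fail the same way on your repeat. Those soft yellow patches suggest necrosis, and tissue dying inside the patient can give high mitochondrial fractions despite good RINs. I would check these in order:

- A mitochondrial cutoff near 5% can remove most of a necrotic tumor. Try about 50% as a rough starting point, keep your count floors and regress out mitochondrial percentage.
- Upper gene or UMI limits can exclude high-grade nuclei, which are often genome-doubled and RNA-rich. Remove the caps.
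- Doublet filtering can mistake large nuclei for pairs. Run scDblFinder per sample, expecting roughly 3 to 8%.

Count the losses at each step, then cluster all 8,000 barcodes without filtering or integration and color them by the filter they failed. Subcluster any high-mitochondrial group, since it can mix lineages. Look for IGF2, NR5A1 and MKI67, but identify tumor by inferCNV profiles matching your exomes, because NR5A1 is often undetected in individual nuclei. Real doublets will also carry stromal or immune markers.

Attached mitochondria-rich cytoplasm can give the same signal, so stain adjacent sections for cleaved caspase-3 before attributing it to cell death. Run key analyses with and without the rescued nuclei.

If the discarded barcodes instead have low counts and few intronic reads, they are probably necrotic debris, although your RINs and clear knees argue against this. Only then would I use more tissue, choosing a viable region by H&E and lysing gently. Otherwise, rerun all six with the revised filters, since the other four may have lost their most aggressive cells too.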